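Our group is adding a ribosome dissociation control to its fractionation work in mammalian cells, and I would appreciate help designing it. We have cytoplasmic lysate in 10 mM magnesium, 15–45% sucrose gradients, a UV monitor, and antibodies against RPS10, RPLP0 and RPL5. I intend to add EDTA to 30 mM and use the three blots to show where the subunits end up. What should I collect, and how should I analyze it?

Base the subunit assignments on rRNA, because all three antibodies can mislead after chelation. In human lysate, RPS10 appears to leave the small subunit essentially completely. RPLP0 partly leaves the large one, and RPL5 can depart with the 5S RNP.

1. Spin untreated and treated portions together, and collect everything, starting with the loading zone.
2. Recover RNA and protein from each fraction. Map 18S and 28S against each UV trace separately, since the loosened subunits sediment more slowly.
3. Verify that polysomes and 80S ribosomes disappear while the rRNA stays intact.
4. Blot the full series with input. Expect full-length RPS10 at the top, apart from 18S.
5. Divide each band's signal by the proportion of that fraction loaded. The released share is the sum of corrected signals in light fractions lacking the corresponding rRNA, divided by the sum over all fractions.
6. Adopt a marker for treated samples only once it follows its rRNA.

The RPS10 evidence is qualitative and confined to one human line at one dose, so measure retention in your system. RPS10 remains suitable for your untreated gradients.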